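A number established on one kind of sample carries that sample's peculiarities wherever it is applied.

Antibody tests for egg in cookies can detect a much smaller share at trace levels than at high levels, for unknown reasons. A correction taken from an egg-rich reference therefore understates trace contamination.

Likewise, dissolved polymer clumps coated plastic beads, but short chains need far more material than scaling from long chains predicts, possibly because they penetrate the coating. Both estimates stay too close to their source.

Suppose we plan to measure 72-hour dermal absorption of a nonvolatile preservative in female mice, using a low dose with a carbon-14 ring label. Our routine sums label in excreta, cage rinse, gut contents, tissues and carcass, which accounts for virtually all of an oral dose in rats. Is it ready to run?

That collection list was validated in another animal by another route, and assumes that nothing leaves in breath. Any exhaled label was absorbed first, so missing it would make skin seem a better barrier than it is.

Negligible exhalation in rats does not justify omitting air traps in mice, even with this chemistry. Nor do oral mouse data cap the loss. At a low dermal dose, CO₂ can carry roughly a quarter of absorbed label, though the evidence is thin and the cause unknown.

1. House mice singly in sealed flow-through chambers, with dose sites protected.
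2. Draw outgoing air through two isopropanol traps, then two 1 N sodium hydroxide traps, all on ice.
3. Change traps at 4, 8, 12 and 24 hours, then daily.
4. Add exhaled label to the absorbed total.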